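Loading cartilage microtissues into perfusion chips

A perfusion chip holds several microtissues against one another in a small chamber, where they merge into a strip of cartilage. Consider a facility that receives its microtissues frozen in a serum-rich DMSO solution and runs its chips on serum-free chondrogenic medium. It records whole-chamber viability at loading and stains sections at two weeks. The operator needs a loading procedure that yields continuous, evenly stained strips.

Most operators would load the thawed microtissues and flush away the cryoprotectant with running medium. However, that flush also strips away protein abruptly and can kill the outermost cells, presumably through a fall in oncotic pressure. Whole-chamber viability may remain high because the interiors survive. The dead surfaces nevertheless become the junctions of the strip, where they persist as seams poor in glycosaminoglycan.

The exchange should therefore be staged before loading, with warm solutions. After thawing at 37 °C, wash 1 mL of suspension in 10 mL of DMSO-free medium containing 90% serum. This removes cryoprotectant while maintaining protein. Lower the serum to 50% for five minutes and then to 10% for five minutes. Finish with a serum-free wash, load the chip, and culture at 2% oxygen.

Support for this procedure is limited, and its mechanism is unconfirmed. Validate it against flushed and never-frozen microtissues of matching donor and age. Use confocal live/dead imaging to look for dead rims, and Alcian blue at fourteen days to assess the junctions.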